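Three hours with the DNA label EdU leaves mouse gut bacteria essentially unmarked if they sit in diluted fecal supernatant. Make half the liquid rich broth, and labeling appears. The supernatant probably cannot sustain replication. A test of what cells can do is also a test of what their surroundings supply.

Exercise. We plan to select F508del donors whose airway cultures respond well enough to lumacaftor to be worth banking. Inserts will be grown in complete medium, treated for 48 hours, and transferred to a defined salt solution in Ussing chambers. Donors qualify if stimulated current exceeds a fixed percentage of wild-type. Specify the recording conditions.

Solution. Capacity is being judged just after transfer to a poorer fluid, where an unmet need can look like an inherent defect. The bath stands in for the supernatant, current for labeling, and rejected donors for the seemingly idle bacteria.

No broth is needed here, because a specific requirement is known. In a phosphate-free bath, corrected airway cultures give only about 40% of the current they otherwise would. Wild-type cultures lose nothing detectable, so useful donors could miss the cutoff.

Specify Krebs-Ringer containing 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ on both sides, at pH 7.4 and 37°C. Apical sodium is essential to the enhancement, so silence sodium channels with amiloride instead of removing the ion. Record corrected, vehicle and wild-type inserts in this same solution, and apply the cutoff to their CFTRinh-172-sensitive currents.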